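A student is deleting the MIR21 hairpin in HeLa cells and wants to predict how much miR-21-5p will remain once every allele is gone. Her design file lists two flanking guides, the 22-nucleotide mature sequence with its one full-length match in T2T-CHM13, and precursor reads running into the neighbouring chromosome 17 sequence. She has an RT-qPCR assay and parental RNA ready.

Delete the hairpin as planned, then compare mature RNA in sequence-confirmed clones and parental cells. Mature RNA pools from every source, so the surviving fraction is other output divided by total output. That numerator can be overlooked when a short sequence, such as miR-1275, also matches ribosomal DNA omitted from older assemblies, although evidence that those repeats supply mature RNA is mixed. Her sequence has one match in a complete assembly, supported by precursor reads. The expected numerator is therefore zero, and her RT-qPCR should confirm a fall to background.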